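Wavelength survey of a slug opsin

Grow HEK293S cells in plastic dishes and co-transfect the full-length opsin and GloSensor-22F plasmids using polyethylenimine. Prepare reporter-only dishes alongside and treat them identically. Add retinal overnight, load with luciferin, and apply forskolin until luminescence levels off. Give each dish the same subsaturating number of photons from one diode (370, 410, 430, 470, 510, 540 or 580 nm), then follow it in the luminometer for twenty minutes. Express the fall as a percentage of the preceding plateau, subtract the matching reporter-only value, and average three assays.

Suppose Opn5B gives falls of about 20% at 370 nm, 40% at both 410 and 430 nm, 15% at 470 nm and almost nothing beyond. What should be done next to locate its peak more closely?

Your equal responses at 410 and 430 nm suggest a peak between them, provided the subtraction is fair. Ultraviolet light could affect the cells or make the plastic glow, but the reporter-only dishes share the plastic, retinal, luciferin and exposure. Cancellation could be imperfect if the opsin lowers the dark plateau, because the same afterglow would then be a larger percentage of it. However, afterglow should fade quickly relative to the cAMP response and matter mostly at 370 nm. That point would need to double to rival your maximum, which is unlikely, and the raw control traces would reveal an artefact that large.

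The fall in luminescence is also not linear in photon capture, so the top of the curve may be flattened. With equal, subsaturating photon doses, that mainly affects its width and leaves the ranking intact.

Next, test about 390, 400, 410, 420, 430, 440 and 450 nm with narrowband filters, keeping 470 nm as a flank and retaining the matched controls. Use several calibrated photon doses at each wavelength, on fresh dishes, and find the dose giving a fixed fall, such as 20%. Fit its reciprocal against wavelength with a retinal pigment template, since the flanks constrain the peak better than the flat top does. Expect a maximum near 420 nm.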